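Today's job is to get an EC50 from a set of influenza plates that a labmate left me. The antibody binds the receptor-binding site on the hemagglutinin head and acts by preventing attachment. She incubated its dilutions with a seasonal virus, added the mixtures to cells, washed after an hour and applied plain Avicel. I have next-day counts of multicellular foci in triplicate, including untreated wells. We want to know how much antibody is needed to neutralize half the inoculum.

The usual routine of preincubating and then washing has a flaw: it misses inhibition of later spread. That can make stalk antibodies look weak when multicellular foci are counted, so they belong in the overlay. This antibody blocks attachment, though, and it was present before and during attachment, exactly when our question requires it. I can use the plates as they are. I'll calculate 100 × (1 − treated foci / untreated foci), fit that against log concentration, and report the EC50 with the exposure schedule and focus definition.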